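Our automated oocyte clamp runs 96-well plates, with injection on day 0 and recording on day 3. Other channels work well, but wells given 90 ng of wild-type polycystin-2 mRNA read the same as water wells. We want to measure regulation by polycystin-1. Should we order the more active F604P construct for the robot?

Reschedule the recording for day 7 first. The robot uses the same oocytes as a manual rig, and 90 ng of wild-type polycystin-2 can give measurable current after a week despite showing none at days 3–5. F604P could give you the wrong direction of regulation, because polycystin-1 can lower its inward current while raising wild-type current.

Keep your dose, plate spare cells, and record without added calcium against equally old water controls. This timing comes from just one laboratory, so confirm that 1:1 dominant-negative D643K suppresses your signal.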